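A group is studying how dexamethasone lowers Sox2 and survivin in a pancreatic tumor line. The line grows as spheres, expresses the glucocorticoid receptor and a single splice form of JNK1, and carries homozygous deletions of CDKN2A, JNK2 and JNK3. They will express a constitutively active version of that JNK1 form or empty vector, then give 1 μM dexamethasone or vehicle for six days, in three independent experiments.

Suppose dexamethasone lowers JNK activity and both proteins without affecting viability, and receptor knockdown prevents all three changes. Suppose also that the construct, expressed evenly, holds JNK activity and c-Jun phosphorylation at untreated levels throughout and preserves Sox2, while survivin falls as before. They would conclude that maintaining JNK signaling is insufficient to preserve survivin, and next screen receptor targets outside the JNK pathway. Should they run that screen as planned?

A failed rescue is informative only if the construct restored what the drug took away. With JNK, the main difficulty is that three genes and their splice forms produce kinases with partly different substrate preferences. One active form could restore c-Jun phosphorylation while leaving another form's targets unattended, and survivin could then fall through JNK after all. In this line, however, JNK2 and JNK3 are homozygously deleted, and the construct matches the only JNK1 form expressed. There is no other form whose contribution could have been missed.

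The rescue could also be too weak, too brief or confined to some cells, a particular concern in spheres treated for six days. Even expression and activity held at untreated levels throughout answer those objections, and also exclude an artifact of excessive signaling. A constitutive kinase might not reproduce every local or transient feature of normal activation. Still, it reaches a nuclear substrate and preserves Sox2 in the same cultures in which survivin falls, which is good evidence that it works.

Survivin might decline because cells are dying or because the steroid acts nonspecifically, but unchanged viability and prevention by receptor knockdown make both unlikely. Its abundance also follows the cell cycle, and CDKN2A deletion does not prevent every form of arrest, so slower proliferation could lie between the receptor and survivin. That would be a route for the screen to uncover, and it would leave intact the finding that maintained JNK signaling fails to preserve the protein.

The proposed conclusion is suitably narrow. It claims insufficiency in this line, without claiming that JNK has no influence on survivin or that other pancreatic tumors behave alike. Provided the three experiments agree, it can be held with considerable confidence, although nothing guarantees that a single receptor target explains the decline. Further JNK constructs would cost time while testing kinases these cells do not possess. The group should run the screen as planned.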